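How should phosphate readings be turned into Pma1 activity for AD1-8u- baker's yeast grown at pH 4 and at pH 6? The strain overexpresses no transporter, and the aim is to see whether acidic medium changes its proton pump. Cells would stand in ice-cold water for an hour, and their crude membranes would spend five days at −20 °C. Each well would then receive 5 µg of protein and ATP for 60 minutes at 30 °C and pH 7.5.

Write the measured rate as R = fP + B, where P is pump activity in fresh, unstarved membranes, f is the fraction surviving handling, and B is background.

Background can be subtracted. Wells with 40 µM oligomycin contain fP plus the background that resists oligomycin. Adding 400 µM vanadate as well removes fP, so

R(oligomycin) − R(both) ≈ fP.

The approximation runs high if an oligomycin-resistant transporter is also blocked by vanadate.

No subtraction recovers f. In crude membranes from such AD1-8u- strains, cold-water starvation alone gives f near 0.2, and freezing and thawing alone gives about 0.5. With both, fP at pH 7.5 is indistinguishable from zero within four days. Dividing that reading by an assumed f would merely magnify noise, and the two media would appear alike whatever their true values of P.

Hence f must be made 1 at the bench. For another strain or routine, it would have to be measured against fresh, unstarved membranes. Here, omit the starvation, assay without freezing, and compare the inhibitor differences between the two media.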